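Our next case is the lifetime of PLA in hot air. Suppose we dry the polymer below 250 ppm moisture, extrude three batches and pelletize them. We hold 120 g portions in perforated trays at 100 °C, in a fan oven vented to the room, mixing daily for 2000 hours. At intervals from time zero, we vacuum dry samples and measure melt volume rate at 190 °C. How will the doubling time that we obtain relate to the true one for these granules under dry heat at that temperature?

Let's start with water, because PLA hydrolyses readily and our oven breathes room air. Could that keep the granules moist? Room air holds roughly 1 to 1.5 kPa of water vapour, while saturation at 100 °C is 101 kPa, so we have only about 1 to 1.5% relative humidity. With perforated trays, a fan and daily mixing, moisture picked up during pelletizing should leave within hours, settling at roughly a hundred or a few hundred ppm. Keeping the granules wet would take a steam source or trapped water, and we have neither. The remaining trace can still cut chains over 2000 hours, but that is part of ordinary dry heat exposure.

Could the measurement itself add damage? A few minutes at 190 °C causes some scission, but we vacuum dry first and treat the time-zero samples identically. We therefore expect a small, largely shared offset, well short of a doubling.

So our doubling time should be a fair estimate of the true one for these granules in dry heat at 100 °C, with no substantial shortening from excess moisture. We should report it as ageing in heated room air, since rigorously water-free gas is a different condition and could give a longer life.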